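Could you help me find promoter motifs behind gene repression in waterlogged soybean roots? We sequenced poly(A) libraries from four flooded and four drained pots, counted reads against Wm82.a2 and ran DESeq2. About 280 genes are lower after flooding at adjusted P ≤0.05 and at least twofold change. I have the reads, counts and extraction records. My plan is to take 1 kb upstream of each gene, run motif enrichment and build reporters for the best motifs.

Before extracting any promoters, check by sequence which of those genes are really ribosomal DNA (rDNA). Wm82.a2 gives ordinary gene identifiers to dozens of rDNA segments. If your flooded libraries retained less rRNA, these models can all pass your cutoffs together and could supply a quarter to a third of the lower list. Their flanks may be nearly identical too, giving you a convincing motif unrelated to flooding.

1. Search all annotated transcripts against nuclear, plastid and mitochondrial rRNAs. Flag matches of about 90% identity over at least 100 bases, and inspect borderline cases. Protein descriptions may be blank or misleading, so do not rely on them. Keep ribosomal protein genes as a separate category, since they make real mRNAs.

2. For each library, calculate f = rRNA-matching reads / total reads, counting each read once. Poly(A) selection leaves some rRNA behind. Plot f by treatment and extraction batch. After normalization to mRNA, flagged models should move together by roughly the flooded-to-drained ratio of f/(1−f).

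3. Drop the flagged models, keep one entry per locus and rerun DESeq2, including normalization. If you filter on abundance, use RPKM = 10^9 × count / (length in bases × mapped non-rRNA reads), and apply the cutoff to the higher group's mean.

4. Report the higher and lower totals with and without rDNA models.

5. Plot the remaining hits against f within each treatment. Those that follow it may be missed rDNA or preparation effects, so inspect them.

6. Run motif enrichment on the cleaned list, using promoters of expressed, unflagged genes as background.

These precautions rest on limited evidence and have not been benchmarked. Comparing motifs before and after cleaning will show how much they matter here, and low, balanced f values predict little change. Claiming that flooding alters rRNA itself would require an independent assay on unselected RNA.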